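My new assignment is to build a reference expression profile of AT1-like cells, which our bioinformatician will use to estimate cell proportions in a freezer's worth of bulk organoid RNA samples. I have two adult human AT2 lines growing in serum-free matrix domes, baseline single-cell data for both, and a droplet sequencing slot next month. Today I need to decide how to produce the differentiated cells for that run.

Ordinarily I would withdraw Wnt activators and growth factors and inhibit LATS, but adult organoids can then become unhealthy and resist intact dissociation. Injury genes could enter my reference and distort every estimate. Since AGER appears without withdrawal, I will add the inhibitor to complete expansion medium for seven days, starting with 10 µM TRULI. I will allow up to thirty minutes in TrypLE, checking every four. Spare domes must confirm live recovery, as the benefit is unquantified. Expecting a mixture, I will profile the AGER-positive cluster and label it largely transitional.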